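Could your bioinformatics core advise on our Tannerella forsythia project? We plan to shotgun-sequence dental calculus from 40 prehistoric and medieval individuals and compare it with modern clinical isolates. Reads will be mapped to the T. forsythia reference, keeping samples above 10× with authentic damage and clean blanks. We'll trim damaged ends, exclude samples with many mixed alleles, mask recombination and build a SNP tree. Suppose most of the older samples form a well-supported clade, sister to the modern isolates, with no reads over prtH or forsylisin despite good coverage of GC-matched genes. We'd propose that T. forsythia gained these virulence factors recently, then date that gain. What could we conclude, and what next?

Tenfold coverage tells you that a sample holds plenty of DNA similar enough to align to the T. forsythia reference. To infer a recent gain, you need that DNA to belong to T. forsythia, the genes to be truly absent, and absence to be the ancestral state.

Your filters deal with several other worries. Damage and clean blanks argue against modern contamination, trimming limits false SNPs, and good coverage of GC-matched genes makes simple dropout unlikely. Excluding mixed alleles favours samples with one dominant strain. None of these establishes which species that strain belongs to, however. The mouth harbours other Tannerella, and a relative, possibly undescribed, would map to your reference when offered nothing better. It would be authentically ancient, could look unmixed, and would cover shared genes while leaving gaps over genes that it lacked or carried in very divergent form. It would also form a well-supported clade sister to the modern isolates. Your proposed result is therefore just what two different species would produce, and mapping would understate their distance because the most divergent reads fail to align.

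Even within one species, two sister clades cannot distinguish gain in one from loss in the other. For now, you could conclude only that many older samples contain a Tannerella lineage without detectable reference-like copies of these genes.

I would establish identity before dating anything. Assemble the best-covered ancient samples de novo and compare the resulting genomes with T. forsythia and other oral Tannerella, using average nucleotide identity and a core-gene tree rooted with an outgroup. If identity falls clearly below about 95%, treat the clade as a separate species, drop the recent-gain claim, and investigate a change in which species people carried. If it lies comfortably above, search the assemblies for divergent homologues and intact flanking sequence, and use the outgroups to judge gain against loss. Borderline identity would leave the question open. Attempt a date only if the lineage is T. forsythia, absence looks ancestral and the tree shows temporal signal.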